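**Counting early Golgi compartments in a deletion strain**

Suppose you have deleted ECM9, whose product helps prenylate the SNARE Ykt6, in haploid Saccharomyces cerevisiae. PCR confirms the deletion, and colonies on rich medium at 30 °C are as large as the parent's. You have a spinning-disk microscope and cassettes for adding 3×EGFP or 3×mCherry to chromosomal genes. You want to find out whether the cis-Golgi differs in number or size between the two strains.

Start with Yol107w, a Golgi membrane protein that accepts C-terminal 3×EGFP in both backgrounds. The familiar choices, Anp1 and Mnn9, have two drawbacks in ecm9Δ. Bulky fusions may yield no strain, probably because slightly weakened mannosylation adds to the existing defect. Healthy colonies offer no assurance against this. Both enzymes are also depleted from the mutant's Golgi, so even a small, tolerated tag could make intact cisternae seem to vanish. Vrg4 supplies their GDP-mannose and is no independent substitute.

Transform parent and mutant together, with SEC7-3×mCherry as a construction control. If only your candidate fails, and only in the mutant, change markers and distrust rare survivors.

Next, confirm that Yol107w overlaps Anp1 in the parent. In both strains, compare it with the late Golgi marker Sec7, and measure total and punctate fluorescence before counting or sizing spots. Restoring ECM9 should reverse any difference.

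This advice rests on one strain background, and lethality remains unconfirmed by tetrad dissection. Yol107w's cis specificity needs checking, as do the brightness and tolerability of any red version.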